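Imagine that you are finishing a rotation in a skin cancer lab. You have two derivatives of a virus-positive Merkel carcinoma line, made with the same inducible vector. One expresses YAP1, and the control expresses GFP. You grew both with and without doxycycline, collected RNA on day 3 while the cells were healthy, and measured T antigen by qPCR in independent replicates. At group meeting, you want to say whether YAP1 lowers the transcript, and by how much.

Your instinct is to compare YAP1 with the control. When would that mislead you? It can happen when the control is a TEAD-binding mutant such as S94A. That protein keeps its other interaction domains, and for reasons we don't understand, it can drive T antigen upward in these cells. Measure down from that raised starting point and the repression looks too large.

Now look at what your control expresses. It is GFP, from the same vector, under the same drug. No mutant enters the calculation, so follow your instinct.

Normalize T antigen to your reference gene. Within each line, divide the induced value by the uninduced value and take the base-two logarithm. Subtract the GFP result from the YAP1 result, and run a two-sided test across your replicates. An answer of minus one means that YAP1 halved the transcript, which is roughly what you should expect.

Put that estimate and its confidence interval on your slide. You asked whether YAP1 lowers T antigen and by how much, and these two lines answer that question.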